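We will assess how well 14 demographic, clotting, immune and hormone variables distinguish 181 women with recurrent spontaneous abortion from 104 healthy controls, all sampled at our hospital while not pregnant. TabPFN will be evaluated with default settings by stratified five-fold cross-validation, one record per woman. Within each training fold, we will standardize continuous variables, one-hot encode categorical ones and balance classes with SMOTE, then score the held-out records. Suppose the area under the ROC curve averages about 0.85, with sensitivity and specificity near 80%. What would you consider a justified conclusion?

If this result later proved misleading, I would first suspect the synthetic controls. SMOTE interpolates between women and can create fractional categories that no real patient has. Could learning those inflate the score? Each training fold holds about 145 cases and 83 controls, so roughly 62 controls are synthetic. But they come only from training records, and every scored woman is real and held out. Reliance on artificial patterns would tend to lower that score. SMOTE may shift probabilities and variable importance, but it would not manufacture an AUC of 0.85. Default settings also leave little room for optimism from tuning.

The step cross-validation cannot see is recruitment, because every fold shares it. Sampling everyone at one hospital while not pregnant removes two major sources of spurious separation. Still, established cases and healthy controls may be easier to distinguish than women attending a clinic, and some differences could follow the losses or their treatment. That limits how far I would extend the result, without undermining the comparison as posed.

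I would conclude that these 14 variables, used with TabPFN, distinguish affected women from healthy controls reasonably well in this hospital's population. The AUC is a sound internal estimate, with a rough 95% interval of 0.80–0.90, and about one woman in five in each group is misclassified. Clinical use would need external validation and recalibration to the relevant prevalence, while predicting future miscarriage would need a prospective study.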